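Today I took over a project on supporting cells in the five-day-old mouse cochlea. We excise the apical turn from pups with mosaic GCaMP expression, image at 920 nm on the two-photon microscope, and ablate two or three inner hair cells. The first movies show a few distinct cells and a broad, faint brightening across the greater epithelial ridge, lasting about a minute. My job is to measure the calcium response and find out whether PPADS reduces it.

It is tempting to average the ridge, add PPADS and call any decrease a calcium effect. But this epithelium can brighten after damage with no indicator at all, probably through ATP-driven cell shrinkage. That signal has much the same duration and is also reduced by PPADS, so I could get the expected answer without measuring calcium.

1. Above all, I need indicator-negative littermates ablated identically, with the same age, turn, depth, laser power, detector gain and lesion size. I will use several, as perhaps half the recordings may show nothing. The evidence comes from a single setup, so I must find the amplitude on ours.

2. I will identify the expressing cells by GFP immunostaining.

3. I will draw separate regions for those cells and for diffuse patches on standard-deviation projections. Our mosaic also gives me non-expressing neighbours to compare.

4. I will subtract a quiet region's background and average the 30 seconds before ablation for F₀. Responses count if they rise more than three standard deviations above baseline and then decline. I will compare genotypes by ΔF = F − F₀ as well as ΔF/F₀, which flatters dim tissue.

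5. To score diffuse activity, I will fix a brightness threshold from baseline noise and count pixels above it. I will subtract the running mean of the previous 30 seconds and integrate the positive deflections, leaving the immediate post-ablation deflection to the regional traces.

6. Each cochlea, of either genotype, gets one lesion before PPADS and another at a fresh site during it, because pooling animals could hide the effect. Additional drug-free pairs will reveal order effects.

I will write "calcium" when the signal follows expressing cells and both its amplitude and its drop under PPADS clearly exceed those in negative littermates. I will check single-cell traces too, because brief, staggered transients can blur into a slow hump. Without those controls, I can report only a PPADS-sensitive fluorescence increase.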